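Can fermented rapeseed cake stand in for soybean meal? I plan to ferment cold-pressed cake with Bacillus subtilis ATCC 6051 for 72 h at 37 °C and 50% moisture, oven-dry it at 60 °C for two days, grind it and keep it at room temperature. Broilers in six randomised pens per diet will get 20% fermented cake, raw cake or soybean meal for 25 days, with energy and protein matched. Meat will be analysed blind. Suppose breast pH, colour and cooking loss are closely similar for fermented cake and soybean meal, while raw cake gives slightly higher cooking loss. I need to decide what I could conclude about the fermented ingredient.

My first thought is that this kind of fermenting, drying and storing suits solvent-extracted meal, which has little oil and has already been toasted. It relies on the material tolerating warm air and storage. Cold-pressed cake keeps roughly 10 to 20% largely unsaturated oil, so two days at 60 °C followed by grinding could promote rancidity. At 20% inclusion, that oil is about 2 to 4% of the diet, enough to merit a peroxide and anisidine check. But could it create the supposed result? Oxidised fat would tend to worsen colour stability and water holding, so it is an unlikely source of a false match with soybean meal. It could still affect shelf life, which these measurements don't cover.

Untoasted cake may also retain myrosinase. Wetting it could break down glucosinolates without help from Bacillus, and only the fermented cake gets the wetting and heating. That could plausibly contribute to a small advantage over raw cake, so crediting the bacterium specifically would need an uninoculated, equally processed control. It doesn't undermine the comparison of finished ingredients.

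Might drying kill the culture? Vegetative cells may die, but B. subtilis should have formed spores by 72 h, and these readily survive 60 °C. In any case, the changes made during fermentation remain, and the claim doesn't require live bacteria.

So I would conclude that this fermented cake, as prepared and fed at 20% for 25 days in matched diets, gives breast pH, colour and cooking loss comparable to soybean meal, provided the pen-level intervals exclude differences that matter. The slightly higher loss with raw cake suggests a modest benefit from the process as a whole. That supports substitution for these meat traits, while calling it a full replacement would also need weight gain and feed conversion.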